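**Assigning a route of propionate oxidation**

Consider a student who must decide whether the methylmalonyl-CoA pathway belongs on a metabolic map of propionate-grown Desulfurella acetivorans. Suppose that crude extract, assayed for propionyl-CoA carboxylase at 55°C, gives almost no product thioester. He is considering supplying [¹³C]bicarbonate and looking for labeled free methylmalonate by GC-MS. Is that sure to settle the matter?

The customary approach treats missing thioester as a missing enzyme, which could erase an active pathway from the map. This extract can yield labeled methylmalonate even when thioester is hard to measure, perhaps through hydrolysis, or perhaps because GC-MS picks up very weak activity.

Nevertheless, the answer is no. Support for the labeling assay is thin and qualitative, and it has not been shown to outperform direct assays.

The student should first incubate about 0.1 mM methylmalonyl-CoA at 55°C in assay mix lacking propionyl-CoA, both with and without extract. Samples quenched cold at 0, 1, 5 and 10 minutes are analyzed by HPLC for methylmalonyl-CoA, succinyl-CoA and free CoA. Matching losses indicate chemical breakdown, whereas loss caused by extract requires identification of the products.

Conversion mainly to succinyl-CoA or succinate means those compounds should be followed. Survival directs attention to activity and sensitivity. If the compound hydrolyzes or sensitivity is inadequate, he should try labeling, and credit the carboxylation step if labeled methylmalonate accumulates over time and requires both ATP and propionyl-CoA.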